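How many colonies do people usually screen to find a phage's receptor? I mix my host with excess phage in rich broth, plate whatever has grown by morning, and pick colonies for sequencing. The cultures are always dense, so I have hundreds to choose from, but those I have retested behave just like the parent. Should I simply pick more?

Change the conditions before picking more. In rich broth, cells may display so little receptor that they survive unmutated and swamp real mutants. Grow the parent with and without phage in several media, including a minimal one, at the growth phase you will infect. Divide each infected growth curve's area by its control's. Choose a medium giving a low ratio and visible clearing, and keep it for precultures, selection, purification and validation. Labs report mixed results, and rich medium sometimes works well, so let your own comparison decide.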